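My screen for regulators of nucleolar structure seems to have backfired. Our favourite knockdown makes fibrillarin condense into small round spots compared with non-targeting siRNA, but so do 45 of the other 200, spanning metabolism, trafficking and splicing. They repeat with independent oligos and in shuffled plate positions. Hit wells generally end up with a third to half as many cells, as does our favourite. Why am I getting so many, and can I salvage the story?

Most likely you're seeing a real but general response to poor growth or stress. Nucleoli shrink and round up when rRNA transcription falls, so many unrelated knockdowns will score reproducibly. Cell cycle arrest or early death could contribute, as could low density itself.

First, plot the nucleolar score against cell number for all 200 knockdowns, and check DNA content if you have a nuclear stain. Genes with a stronger phenotype than their cell loss predicts are your best candidates.

Next, compare your favourite with five equally depleted hits at 24, 48 and 72 hours, measuring morphology, EdU incorporation, nascent RNA (a 30 minute EU pulse) and cleaved caspase-3. Include sparsely seeded controls to test density, serum starvation or Torin for growth inhibition, and about 5 nM actinomycin D for Pol I inhibition. Co-stain for UBF and NPM1 to distinguish stress caps from simply smaller nucleoli.

The story is salvageable if your favourite changes structure before transcription and growth fall. Follow that with an siRNA-resistant rescue and ideally a degron, which resolves the order within hours. If transcription falls first, test for a role in rRNA synthesis. If it behaves like the other 45, drop the claim of specific regulation and pursue the outliers from your plot.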